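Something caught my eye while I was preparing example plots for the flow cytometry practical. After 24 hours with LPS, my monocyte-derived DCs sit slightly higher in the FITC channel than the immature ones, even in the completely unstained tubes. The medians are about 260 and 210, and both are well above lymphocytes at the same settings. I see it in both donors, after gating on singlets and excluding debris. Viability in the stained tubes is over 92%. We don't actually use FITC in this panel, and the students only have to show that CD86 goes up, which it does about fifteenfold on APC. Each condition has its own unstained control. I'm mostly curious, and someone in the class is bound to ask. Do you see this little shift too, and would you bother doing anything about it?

That small shift is normal, and I wouldn't do anything about it. Monocyte-derived DCs are larger and more granular than lymphocytes and contain more fluorescent material, particularly flavins, which the 488 nm laser excites and the FITC detector picks up. LPS changes their size and metabolism, so a move from 210 to 260 is unsurprising.

It has no bearing on a fifteenfold CD86 increase on APC, where autofluorescence is much lower, and you already have the right control in a separate unstained tube for each condition.

If a student asks, you could say, "Cells glow a little on their own, and activation changes that glow, which is why each condition gets its own unstained control." An overlay of unstained lymphocytes, immature DCs and LPS-treated DCs would make a nice teaching slide.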